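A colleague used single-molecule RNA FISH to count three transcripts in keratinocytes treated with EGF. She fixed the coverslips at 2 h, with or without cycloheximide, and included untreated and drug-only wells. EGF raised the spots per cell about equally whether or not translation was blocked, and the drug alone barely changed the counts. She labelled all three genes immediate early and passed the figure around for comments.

The images support only "cycloheximide-resistant at 2 h, class unresolved." A transcript can lose half its induction at 1 h and then catch up, probably because the drug activates stress kinases and stops feedback repressors being made. Quiet drug-only wells cannot exclude this, however precisely spots are counted. She should find when each RNA first rises and fix all four conditions then as well. At each time, inhibition is 1 − (combined − untreated)/(EGF − untreated). An early loss of 20–80% means probable second phase, while immediate early requires less than 20% from onset onward.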